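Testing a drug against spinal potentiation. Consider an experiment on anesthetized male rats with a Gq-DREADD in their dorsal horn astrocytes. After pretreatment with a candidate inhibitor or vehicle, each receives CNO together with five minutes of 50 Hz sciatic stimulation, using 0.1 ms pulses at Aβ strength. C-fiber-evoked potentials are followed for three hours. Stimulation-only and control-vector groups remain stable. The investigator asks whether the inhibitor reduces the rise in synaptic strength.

Anesthesia causes trouble when it leaves astrocytes to be activated without touch or movement signals. Nociceptive synapses then tend to weaken, and later hypersensitivity can be lost. Here, the sciatic train supplies low-threshold input during activation, so potentiation is expected and the ordinary comparison applies.

Express each rat's response as a percentage of its own baseline, and average over a window chosen in advance. Confirm potentiation in the vehicle group, then calculate the inhibitor mean minus the vehicle mean, with a confidence interval. A clearly negative difference indicates reduced potentiation.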